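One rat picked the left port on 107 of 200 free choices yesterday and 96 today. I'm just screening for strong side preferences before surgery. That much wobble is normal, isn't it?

Yes, that's normal. With 200 choices, an unbiased rat has a standard deviation of about seven, so roughly 95% of sessions will fall between 86 and 114 left choices. Both of yours are comfortably inside that, and together they come to 51% left.

For screening, a reasonable cutoff is more than about 70% to the same side on both days. This rat is nowhere near it, so go ahead.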